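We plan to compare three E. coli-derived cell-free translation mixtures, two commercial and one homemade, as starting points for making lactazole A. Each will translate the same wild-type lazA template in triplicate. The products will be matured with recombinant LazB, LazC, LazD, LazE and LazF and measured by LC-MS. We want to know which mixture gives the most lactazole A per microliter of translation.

Maturation. Every sample will receive all five enzymes at once, at the start of maturation. This is the most important condition, because the schedule determines which compound we end up measuring.

We will prepare one master mix containing 2 µM each of LazB, LazC and LazF, 1 µM each of LazD, LazE and Streptomyces glutamyl-tRNA synthetase, 10 µM Streptomyces tRNA-Glu, 10 mM MgCl2, 1 mM DTT and 5 mM ATP in 50 mM Tris, pH 8.0. We will add 12.5 µL to 2.5 µL of each translation product and incubate for about 16 hours at 25 °C.

Identification. We will extract chromatograms for the doubly charged ions at m/z 701.20 (lactazole A), 692.20 (Dha4-lactazole) and 710.20 (Ser10-lactazole). The native peak must match an authentic standard in retention time and MS/MS fragments. We expect the over- and underdehydrated products to amount to less than 1%.

Comparison. We will convert native peak areas to yields using the standard diluted in a matching blank for each mixture, and report the mean and spread. The other two peaks will not count toward yield.

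We will not install the azoles in a separate first step, although the order in the thiomuracin and goadsporin pathways suggests it. With wild-type LazA, adding LazDEF, then LazBF, then LazC gives mainly Dha4-lactazole, which has one extra dehydration. Adding the dehydratase and LazC together after LazDEF gives Ser10-lactazole, which is one short. Either schedule could make an excellent translation mixture look unproductive.

Why should timing change the product? Ring closure may compete with dehydration, so that the arrival of LazC sets how many serines react. Ser10 might also react poorly once the oxazole beside it has formed. Neither explanation is proven, and the procedure works regardless. We will mature every sample with the complete mix and choose the translation mixture with the highest verified lactazole A yield.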